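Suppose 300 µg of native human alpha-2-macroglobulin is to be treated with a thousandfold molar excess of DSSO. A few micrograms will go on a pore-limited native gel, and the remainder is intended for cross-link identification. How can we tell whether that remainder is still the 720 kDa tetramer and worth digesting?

Equating the gel's dimer fraction with that in the tube could condemn a usable batch. A band counts molecules after electrophoresis, so:

dimers seen = dimers already free + any formed during the run.

One measurement cannot give both terms, and their shares are unsettled. However, DSSO-treated native A2M that partly splits on these gels elutes as a tetramer in size-exclusion chromatography, so it is mostly intact in solution. Therefore, run the remainder and a concentration-matched, solvent-only control through that column. If both elute as tetramers and you recover enough, digest the treated peak.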